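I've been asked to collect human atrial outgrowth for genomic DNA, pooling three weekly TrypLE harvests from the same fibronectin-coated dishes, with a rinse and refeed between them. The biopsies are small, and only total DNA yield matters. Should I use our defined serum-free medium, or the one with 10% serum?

Serum might alter the cells' phenotype, but that hardly matters for a DNA stock. What concerns me is putting a surface through repeated digestion. Reagents that take things apart also dislodge bystanders, much as EDTA, used to split ribosomes, releases some of their proteins and makes them look unbound.

My bystander is the coating. If nothing replaces it, later yields could shrink and I'd write off useful biopsies. Serum supplies attachment proteins with each feed, so I'll choose that medium.

Without serum, even seven minutes of TrypLE can leave a dish too slippery for cells that are still emerging, probably by stripping fibronectin. If we ever have to use the defined medium, I won't trust leftover coating. After each collection I'll rinse out the enzyme, apply 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and only then refeed.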